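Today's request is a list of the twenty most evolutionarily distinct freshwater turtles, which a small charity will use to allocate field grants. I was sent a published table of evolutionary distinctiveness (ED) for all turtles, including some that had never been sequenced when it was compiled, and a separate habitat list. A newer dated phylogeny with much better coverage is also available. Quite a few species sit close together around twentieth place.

First I need to know which scores came from a tree, which were imputed, and how. Sorting them together could give a grant to the wrong turtle. Tree-derived scores can survive incomplete sampling quite well, whereas genus or family means tend to run high and sharing relatives' ED tends to run low. Even a hybrid that is accurate on average may overrate species that are really missing.

The main job is recalculation. I'll fix the newer phylogeny's topology, constrain each remaining absentee to its genus or family, and sample complete dated trees. For each species, ED = Σ(L/n) from root to tip, where L is branch length and n is the number of species descending from that branch. I'll rank by the median and only then drop marine and land species, noting how often each survivor reaches the top twenty.

Labs have reached differing conclusions about imputation, so I'll check by plotting old scores against new, coloured by method. Tree-derived points should lie near the 1:1 line. If they shift too, I'll examine dating and sampling.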